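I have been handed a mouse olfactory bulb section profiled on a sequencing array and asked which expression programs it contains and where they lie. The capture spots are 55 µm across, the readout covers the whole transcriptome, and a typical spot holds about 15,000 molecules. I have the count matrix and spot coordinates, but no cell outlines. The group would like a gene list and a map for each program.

Independent component analysis (ICA) suits these mixed spots. Do I need to pool them first? That matters when a few hundred genes are counted in cell-sized bins, where counts can be too sparse for markers to vary together and components end up describing single genes. My spots already span several cells and hold thousands of molecules each, so that shortage is absent. I will use them as supplied, normalize with sctransform, run FastICA, and annotate each component from its leading genes and its map.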